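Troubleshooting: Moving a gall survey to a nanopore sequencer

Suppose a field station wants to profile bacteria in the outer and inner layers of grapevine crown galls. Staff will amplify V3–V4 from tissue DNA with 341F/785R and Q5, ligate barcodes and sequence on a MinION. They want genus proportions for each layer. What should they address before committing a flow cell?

Chloroplasts carry a 16S gene that standard primers amplify, but it differs from the bacterial version at certain conserved bases. With 341F/785R, gall libraries are nearly all host before they reach any instrument.

Use an alignment to choose a reverse primer whose 3′ end sits on one of those differences, and check its bacterial coverage in SILVA. In grapevine galls this nearly eliminates chloroplast reads, leaving mitochondrial amplification intact. Q5 can remove the mismatched base, so include one phosphorothioate bond between the last two bases or change to non-proofreading Taq.

**Is this certain to work?** No. Results differ from lab to lab, and those safeguards are demonstrated on other templates, with their chloroplast benefit unsettled. Grapevine suppression itself is known only with proofreading NEBNext mix and an apparently unprotected primer, an unexplained exception.

Sequence three extracts and a blank with each pair, keeping enzyme and cycling fixed, and count bacteria and both organelles separately. If chloroplast lingers, recheck mismatch, protection and polymerase. If it nearly disappears, adopt the primer and set the read target from your lowest bacterial fraction.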